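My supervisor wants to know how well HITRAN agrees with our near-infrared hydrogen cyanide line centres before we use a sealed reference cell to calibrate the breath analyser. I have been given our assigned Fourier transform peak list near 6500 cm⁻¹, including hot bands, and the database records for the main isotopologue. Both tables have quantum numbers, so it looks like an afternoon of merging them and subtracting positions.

A database line can have the right position, intensity and lower state but the wrong P/Q/R letter, and so can many of its neighbours. Merging on labels would then pair different transitions, often tens of cm⁻¹ apart. I'll therefore first match the records to their parent list using only lower-state assignment, wavenumber and intensity. Where upper labels disagree, I'll choose the allowed, trusted level at lower energy plus wavenumber, and fix branch, upper J and parity before merging. Evidence for this fault is narrow, so I'll count how often it occurs here.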